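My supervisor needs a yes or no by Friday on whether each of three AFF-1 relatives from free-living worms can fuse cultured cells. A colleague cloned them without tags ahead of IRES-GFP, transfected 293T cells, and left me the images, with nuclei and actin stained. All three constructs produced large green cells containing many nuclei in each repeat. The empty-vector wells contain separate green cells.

An IRES-GFP cassette behind a weak fusogen can leave cells green but unfused, so a negative from such a vector needs retesting with the untagged protein expressed alone. I would also want that format for ranking activity. Here, though, all three candidates clearly make syncytia, empty vector does not, and nobody has asked which is strongest. There is no negative for the cassette to explain. I will use the existing images, show the control beside them, and answer yes for all three in 293T cells, with no further cloning.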